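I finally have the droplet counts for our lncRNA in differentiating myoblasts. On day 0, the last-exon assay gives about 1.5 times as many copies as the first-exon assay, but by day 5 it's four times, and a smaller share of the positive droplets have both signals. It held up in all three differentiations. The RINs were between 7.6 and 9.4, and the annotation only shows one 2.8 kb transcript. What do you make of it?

My best bet is a shorter, unannotated isoform that's induced during differentiation and lacks your first exon, probably from a downstream promoter. A stable 3′ processing product is next. Degradation could also do this, particularly with oligo(dT) priming, so check whether the lower RINs cluster at day 5.

Look first at normalised copies for each class. If linked molecules hold steady while last-exon-only molecules climb, that favours an additional transcript. Use linkage corrected for chance co-occupancy, since the raw double-positive share changes with loading. Random hexamers split transcripts into separate cDNAs, so if you used them, remake the cDNA with SuperScript IV and one gene-specific primer just downstream of the last-exon assay. Linkage recovery varies between labs, so check it on an intact synthetic transcript.

Then run a similarly spaced 5′/3′ pair on a stable housekeeping mRNA in the original cDNA, and include no-RT controls. If its ratio stays flat, general degradation or poor RT is unlikely. If it shifts too, re-extract and repeat with RNA of matched quality, ideally above RIN 9.

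Assuming it's flat, I'd do cap-dependent 5′ RACE from the last exon on days 0 and 5 and sequence the products. Public myoblast CAGE and MyoD ChIP-seq tracks may show you the start site beforehand. If RACE finds nothing new, try a northern with a last-exon probe, which also detects uncapped fragments.

Until then, report the two ends separately, and hold off designing knockdowns against the first exon.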